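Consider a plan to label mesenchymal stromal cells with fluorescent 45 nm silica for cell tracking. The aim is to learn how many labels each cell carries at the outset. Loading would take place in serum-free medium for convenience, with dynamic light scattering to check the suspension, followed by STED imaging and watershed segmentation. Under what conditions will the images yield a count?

Start with the image, which is the sum of each particle's blurred signal, clipped at the detector's ceiling. Watershed segmentation separates two signals only if a valley lies between them. In a micrometre-sized clump, overlap fills the valleys and the sum hits the ceiling. Reducing excitation scales everything down, hiding isolated particles without separating the merged ones.

Counting therefore requires well-spaced particles at the cell, and a suspension measurement cannot establish that. Silica that appears dispersed in serum-free medium still forms such clumps on A549 cells. Including 10% fetal bovine serum gives discrete spots there, presumably by supplying proteins that adsorb, stabilise the particles and limit sticking.

Stromal cells could respond otherwise, so the test belongs on those cells. Load them with and without serum at the intended modest dose and duration, and compare them under the same low-power confocal settings. Even a clean spot can hide several particles, which makes the unit objects per cell, valid for the loading medium used. Since omitting serum was only a convenience, adopt serum loading and count if its spots prove separate and unsaturated.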